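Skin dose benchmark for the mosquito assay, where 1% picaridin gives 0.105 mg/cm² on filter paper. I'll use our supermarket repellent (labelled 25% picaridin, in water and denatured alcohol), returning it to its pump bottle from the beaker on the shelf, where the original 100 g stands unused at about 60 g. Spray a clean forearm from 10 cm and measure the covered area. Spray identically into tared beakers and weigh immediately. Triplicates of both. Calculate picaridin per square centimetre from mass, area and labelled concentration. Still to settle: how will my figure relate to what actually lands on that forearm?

The detail that matters most is that your unused 100 g now weighs about 60 g. Alcohol and water evaporate readily from a beaker, whereas picaridin is barely volatile, so nearly all the original 25 g should still be there. That makes the liquid roughly 42% picaridin, taking the label as percentage by weight. Pouring it back into the bottle won't change that, and your triplicates could agree closely while sharing the error.

The product might also have differed from its label when made, but manufacturing variation is probably a few percent of the stated content. It would have needed to start at 15% to cancel this evaporation, which is implausible. Separately, a beaker may catch spray that would miss a curved forearm. At 10 cm, with the patch contained on the arm, that should be a much smaller error than the change in concentration.

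Your calculated figure will therefore be roughly 60% of what lands, so the true dose will be about 1.7 times your estimate. For example, a calculated 0.105 mg/cm² would really be about 0.175 mg/cm², equivalent to about 1.7% in your filter paper assay. You could use 42% as a rough correction, but the concentrated liquid will probably be more viscous and spray differently, so it wouldn't represent normal use. For the benchmark, use a fresh bottle, keep it capped, and do both the forearm and beaker sprays from that.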